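Two arginines are changed in the standard lipid-binding mutant of TKS5, a scaffold protein I have been reading about. The mutant fails to reach endosomes, so lipids look essential. But the substitution that removes lipid binding barely affects recruitment. The other one does the damage, and it breaks association with a membrane protein.

Rev, an RNA export protein from a horse virus, sets a similar trap. A mutation used to stop it assembling with itself also disturbs its localisation to the nucleus. Export then fails even for RNAs that need little assembly. Both mutants carry two defects, and the advertised one collects all the blame.

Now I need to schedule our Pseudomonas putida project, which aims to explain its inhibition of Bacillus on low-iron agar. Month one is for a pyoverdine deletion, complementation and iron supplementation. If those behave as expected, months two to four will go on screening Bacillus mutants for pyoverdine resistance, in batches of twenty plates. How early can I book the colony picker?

Three months would hang on a mutant having only the defect I designed, when anything relying on the same parts could fail as well. Pyoverdine is my advertised loss. The counterpart of the missing protein contact, or the misplaced Rev, would be a second antimicrobial. That can happen in this species, perhaps through common machinery, although I can't assume it of our strain. Complementation would bring both back and iron would suppress both, so I might screen for resistance to an almost harmless molecule.

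Month one can establish only that inhibition needs the pathway. Those proteins call for better mutants, but I can isolate my suspect. I'll capture pyoverdine on C18, elute with 70% acetonitrile, dry it and check it by HPLC. I'll test doses spanning native production on our usual lawn, with solvent and iron-saturated controls, and compare production with activity in glucose minimal and casamino acids cultures. I'll book the picker once realistic doses reproduce the zone and the activity stays with pyoverdine through purification.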